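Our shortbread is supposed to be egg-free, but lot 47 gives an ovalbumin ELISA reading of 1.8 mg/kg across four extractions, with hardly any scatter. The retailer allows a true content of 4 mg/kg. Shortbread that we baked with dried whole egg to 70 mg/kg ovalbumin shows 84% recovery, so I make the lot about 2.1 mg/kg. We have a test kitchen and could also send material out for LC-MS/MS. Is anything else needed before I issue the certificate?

Yes, you need to know recovery near 4 mg/kg. The fraction of baked ovalbumin that an ELISA finds can shrink from around four fifths at high levels to two fifths or less in traces, with no extra scatter. Your lot exceeds the limit at any recovery under 1.8/4 = 45%, so quarantine it. Those fractions are poorly established across kits and recipes, and routine LC-MS/MS may be too insensitive to decide, so use the kitchen.

Make egg-free shortbread and versions containing roughly 2, 4, 8 and 20 mg/kg ovalbumin, mixing a dilute egg premix into the dough. Weigh after baking, and take ovalbumin added per kilogram of product as the true value. Run replicate extractions of everything together with lot 47.

Find the references reading just below (y1, true value c1) and just above (y2, c2) the lot's new reading, y. Its content is c1 + (y − y1)(c2 − c1)/(y2 − y1). Avoid extending the curve beneath your lowest level.

Certify only when a second, independently made 4 mg/kg shortbread reads higher than the lot by more than the measurement uncertainty.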